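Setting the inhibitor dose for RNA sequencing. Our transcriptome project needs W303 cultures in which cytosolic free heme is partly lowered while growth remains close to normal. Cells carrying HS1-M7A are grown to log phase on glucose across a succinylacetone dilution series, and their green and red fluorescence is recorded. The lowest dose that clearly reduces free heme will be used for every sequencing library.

Set the dose with the high-affinity sensor HS1, once a pilot confirms its range. W303 has functional Hap1, which keeps free heme low and usually leaves M7A nearly empty. An M7A titration can therefore look flat and push you toward an excessive dose.

1. Verify the HAP1 genotype, because the customary 20-50% M7A baseline belongs to Hap1-defective S288C derivatives.
2. Calibrate both sensors in this strain, because borrowed limits may not apply. Heme-depleted cells give R_empty, and permeabilized, hemin-saturated cells give R_full. For the eGFP/mKATE2 ratio R, occupancy is (R − R_empty)/(R_full − R_empty).
3. Read both in untreated cells, expecting a few percent for M7A and roughly 70% for HS1. These estimates have little replication, and the preference for HS1 is inferred from them, so keep the sensor whose room to fall best exceeds your noise.
4. Repeat the titration and take the lowest dose giving a reproducible drop, which limits side effects on growth.
5. Assay total heme separately, since low free heme alone does not establish deficiency.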